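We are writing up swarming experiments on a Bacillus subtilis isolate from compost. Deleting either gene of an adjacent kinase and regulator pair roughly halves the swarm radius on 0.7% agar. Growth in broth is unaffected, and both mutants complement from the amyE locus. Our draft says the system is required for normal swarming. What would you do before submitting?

I would remove both genes in one unmarked, in-frame deletion. Your singles might swarm badly because the remaining protein misbehaves without its partner, which complementation would also fix. Nobody knows how common that is.

Run the double beside the parent, singles and complemented strains on one batch of plates. Keep your claim if the double swarms poorly and restoring both genes rescues it. If its confidence interval rules out a meaningful drop in radius, write that the system is dispensable on these plates, although losing either gene alone impairs swarming.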